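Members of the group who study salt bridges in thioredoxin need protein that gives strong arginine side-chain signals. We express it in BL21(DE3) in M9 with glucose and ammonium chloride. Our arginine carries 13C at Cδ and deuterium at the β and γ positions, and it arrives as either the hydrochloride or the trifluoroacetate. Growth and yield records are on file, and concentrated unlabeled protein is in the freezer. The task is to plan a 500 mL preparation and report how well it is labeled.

1. **Set the concentration first.** Use 80 mg/L of free arginine, about 0.45 mM, or 100–120 mg/L for margin. Summing the needs of new cells and product gives 30–50 mg/L, which is about half of what strong labeling takes, despite arginine inhibiting its own synthesis. The dose response is sigmoidal, with little incorporation up to about 40 mg/L and more than 85% at 80–120 mg/L. Diversion into polyamines is a possible but unproven explanation.
2. **Shrink the culture if stock is short.** Halving the dose loses disproportionately more signal. Evidence that spermidine or ornithine helps is too preliminary to justify cutting it without a test.
3. **Account for the salt.** At 80 mg/L, 500 mL needs 40 mg of free arginine or 48 mg of hydrochloride. Convert trifluoroacetate to the free amino acid by cation exchange, eluting with dilute ammonia.
4. **Add the label at an OD600 of about 0.6.** Induce after 30 minutes, which allows uptake, and express for about three hours at 37 °C.
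5. **Record 1H–13C HSQC spectra of the product and the unlabeled protein.** Calculate s, the mean labeled-to-reference height ratio of the natural-abundance methyl peaks, to correct for concentration and scan count.
6. **Measure that ratio, R, for each arginine Cδ–Hδ peak.** Look near 43.5 and 3.1 ppm, allowing about −0.2 ppm in carbon for deuteration. Omit reference peaks near the noise, because their ratios are unstable.
7. **Report the average of 0.011 × R/s.** The constant is the natural abundance of 13C. Call the result approximate, since deuteration narrows lines and can inflate heights.
8. **Confirm the dose for your system.** These figures rest on one small protein in one strain, and experience elsewhere is mixed. If labeling is weak, or you use denser cultures, longer inductions, D2O or another strain, run small cultures spanning 40–160 mg/L. Fit a sigmoid and take the lowest dose on the plateau.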